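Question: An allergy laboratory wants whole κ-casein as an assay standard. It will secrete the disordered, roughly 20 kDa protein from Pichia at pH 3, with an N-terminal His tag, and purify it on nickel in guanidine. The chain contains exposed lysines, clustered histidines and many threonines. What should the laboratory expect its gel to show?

Model answer: A gel reports only mobility, and related species that overlap in one property tend to be credited to the desired one. In water testing, isomers of an algal toxin can share mass and retention time, inflating the result for one of them.

Here a band may appear well above 20 kDa, where glycosylated whole casein would be expected. However, proteases cut the exposed chain, and O-mannosylation can more than cancel the resulting downshift. The standard could therefore lack some antibody-binding sites.

Neither a high band nor nickel capture proves completeness, because tagless fragments can copurify even in guanidine, probably through clustered histidines. The laboratory should compare anti-tag and anti-casein blots, ideally with constructs tagged at opposite ends, Edman-sequence each major band, and require evidence for both termini.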